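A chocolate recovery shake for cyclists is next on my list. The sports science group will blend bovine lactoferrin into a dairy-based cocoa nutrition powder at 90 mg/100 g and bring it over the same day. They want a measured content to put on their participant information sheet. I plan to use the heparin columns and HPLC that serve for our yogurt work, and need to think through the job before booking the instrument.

A result read against external standards counts only the lactoferrin that survives preparation, and that fraction depends on the product. One pH 8 phosphate extraction serves yogurt well but loses about half the addition in some partially hydrolysed formulas. Cocoa nutrition powder is, alongside those formulas, where improved extraction gains most, so I can't borrow our yogurt recovery. The formula findings differ from lab to lab, which is another reason to check the actual product.

I'll need three untouched 1 g portions and three spiked with 0.9 mg each. My starting extractant will be plain 200 mM phosphate at pH 8.

Each portion gets 11.5 mL at 40°C, a vortex and an hour's shaking. After a 20-minute spin at 8000g and 4°C, I'll draw off the liquid without the fat and repeat with 11 mL. That second round improves recovery at contents below 100 mg/100 g, like this one.

The combined extract goes to 25 mL, of which 5 mL goes onto an equilibrated 1 mL heparin column. I'll rinse with 10 mL of 200 mM phosphate, pH 8, then release the protein with 5 mL of 50 mM phosphate plus 1 M NaCl, also pH 8. C4 HPLC at 280 nm gives the eluate concentration, and multiplying mg/mL by 25 gives milligrams per portion.

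The deciding number is the gap between spiked and unspiked means. If it is 90–110% of my 0.9 mg, I'll report the unspiked result from plain phosphate.

If it is lower, I'll make up 200 mM disodium hydrogen phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% (w/v) Tween 20, taking it to pH 6.0 with phosphoric acid. This largely prevents the loss of freshly added lactoferrin. I'll put new portions through both rounds in that buffer, keep the column steps the same, and give the group that figure.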